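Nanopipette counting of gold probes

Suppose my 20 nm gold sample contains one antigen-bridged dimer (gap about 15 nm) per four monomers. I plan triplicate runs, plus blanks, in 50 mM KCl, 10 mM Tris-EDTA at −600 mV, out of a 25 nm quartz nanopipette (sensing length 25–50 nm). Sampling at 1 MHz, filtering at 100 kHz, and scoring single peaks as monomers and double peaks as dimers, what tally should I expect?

A nanopipette reports particles as they cross the short region at its tip where most of the voltage drops. A 25 nm opening admits 20 nm spheres only in single file, so a dimer must pass end-on. Its two centres are about 35 nm apart, comparable to the sensing length, so the first sphere is leaving the most sensitive region as the second arrives. That should give two overlapping peaks with a dip between them.

Could the filter erase that dip? At 100 kHz the rise time is roughly 3.5 µs, so peaks about 10 µs or more apart will survive. Particles squeezing through such a close fit, with electro-osmotic flow opposing their electrophoresis, are likely to be slow enough, as event widths of tens of microseconds or longer would confirm.

Expect roughly four single peaks per double peak, or about 800 singles and 200 doubles per 1,000 events, with buffer blanks nearly empty. Counting scatter would be about ±13 doubles per run, and small differences in capture or an occasional merged pair may shift the ratio modestly.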